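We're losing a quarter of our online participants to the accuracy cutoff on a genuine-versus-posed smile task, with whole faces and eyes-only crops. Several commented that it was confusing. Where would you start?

I'd start with the cutoff, because it may be removing people who are trying. Telling genuine from posed smiles is hard, and honest performance on eyes-only crops can sit near chance. Someone whose true accuracy is 60% will miss a 60% cutoff almost half the time.

Split the excluded participants' data by condition, item and response time. Sensible times and passable whole-face scores point to the cutoff. Scores well below chance suggest reversed keys or misread labels, while very fast or repetitive answers suggest inattention. Check the labels on any items that even your best participants get wrong.

Given the comments, instructions are my next suspect. People may take "genuine" to mean an unedited photo, so ask "Was this person really enjoying themselves, or smiling on request?" Explain that the crops come from smiling faces and that feeling unsure is normal. Keep labelled buttons on screen, and give about eight practice trials and a comprehension check. Watching five newcomers think aloud should expose any remaining confusion. If crops are mixed in with whole faces and still draw extra "posed" answers, try separate blocks in counterbalanced order, since people may be partly judging how unnatural the format looks.

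For the next batch, preregister exclusions based on obvious catch trials and implausible speed, since selecting on accuracy inflates performance and can distort the condition difference. Report the existing data with and without the cutoff. If the crops stay at chance, show the same person's genuine and posed versions side by side and ask which is genuine.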